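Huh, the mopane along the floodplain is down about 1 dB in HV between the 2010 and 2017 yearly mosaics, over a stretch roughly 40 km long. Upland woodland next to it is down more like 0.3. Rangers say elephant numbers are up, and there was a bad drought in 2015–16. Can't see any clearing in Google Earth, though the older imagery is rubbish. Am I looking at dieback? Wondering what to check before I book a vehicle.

Possibly, but I'd suspect a wetter floodplain in 2010 first. The upland drop may just reflect the change of sensor, leaving about 0.7 dB, which moisture alone could explain.

- Check the mosaic date layers against river levels, and whether both habitats share a pass.
- Plot HH and HV for 2007–10 and 2015 onwards. An unusually bright 2010, especially in HH, suggests flooding. A lasting HV drop after 2015 suggests drought dieback, while steady decline near water suggests elephants.
- Compare Landsat greenness early in each dry season, when grass has cured but mopane holds its leaves, and check burn scars.

If the drop persists on comparably dry dates, book the vehicle. Visit both declining and unchanged mopane, tallying standing dead trees (drought) separately from snapped or toppled ones (elephants).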